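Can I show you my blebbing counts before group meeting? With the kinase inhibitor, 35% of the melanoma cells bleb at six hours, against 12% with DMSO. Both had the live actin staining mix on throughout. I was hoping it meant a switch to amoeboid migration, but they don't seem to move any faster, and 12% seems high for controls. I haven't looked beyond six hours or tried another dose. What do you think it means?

My best bet is that the actin stain is causing some blebbing and the inhibitor adds to that stress. Blebbing without faster movement doesn't establish an amoeboid switch, although amoeboid cells often need confinement to move well.

I'd check these possibilities in order:

- The stain or illumination could be responsible, so check what's in the mix. SiR-actin stabilises filaments and can make some lines bleb within six hours even at 100 nM, or sooner with verapamil. Compare inhibitor and DMSO with and without the mix in phase contrast, adding stained wells spared fluorescence excitation. If unstained controls bleb less, drop the mix and use endpoint phalloidin. For live actin, try the weaker-binding SiR-XActin (0.5 to 1 µM, added two hours ahead and left in, without verapamil), checking it against unstained cells too.
- The inhibitor could be triggering apoptosis. Follow cells to 24 hours with annexin V or a caspase-3/7 reporter, and try threefold and tenfold lower doses. Shrinkage and detachment would support toxicity.
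- Contractility could really be increasing. Look for viable cells with reversible blebs and raised phospho-myosin light chain, then test migration in 3D collagen. Suppression by 10 µM Y-27632 isn't decisive, because apoptotic blebbing also depends on ROCK.

Some melanoma lines bleb at baseline, so 12% may prove normal. Exclude mitotic cells and score blind across three independent experiments.

For group meeting, I'd say, "The inhibitor increased blebbing from 12% to 35% in stained cells, with no obvious speed increase. Stain and viability controls are next."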